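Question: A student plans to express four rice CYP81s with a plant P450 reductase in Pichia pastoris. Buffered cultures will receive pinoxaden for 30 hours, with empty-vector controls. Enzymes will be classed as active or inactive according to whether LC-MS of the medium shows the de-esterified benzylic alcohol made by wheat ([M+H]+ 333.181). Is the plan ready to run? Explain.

Model answer: The plan equates making a product with still having it much later. In living cells, a product can become a substrate, and a single irreversible reaction downstream can keep its concentration below detection.

The vulnerable product here is a primary alcohol, and the irreversible reaction is oxidation of its aldehyde to the carboxylic acid. In baker's yeast expressing CYP81s, a day's feeding with pinoxaden gives the acid and can leave no detectable alcohol, despite the host's reductases. The P450 or host dehydrogenases are probably responsible. For Pichia this is only a suspicion, but if it holds, active enzymes will be classed as inactive.

The student should therefore add the acid (347.160) as a likely product, together with the aldehyde (331.165), and sample at 1, 3 and 6 hours as well as at the end. Acid exceeding the controls, identified by fragmentation or a standard, would show that oxidation runs on in this host too. Feeding the alcohol to empty-vector cells would test whether Pichia can complete it unaided.

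Finally, cultures and microsomes can each give false negatives, so any enzyme without products should be retested in microsomes before it is classed as inactive.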